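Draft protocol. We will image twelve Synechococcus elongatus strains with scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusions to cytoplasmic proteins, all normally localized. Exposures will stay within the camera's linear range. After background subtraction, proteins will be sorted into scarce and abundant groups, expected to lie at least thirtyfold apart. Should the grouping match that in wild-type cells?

Comments. Saturation could flatten the brightest signals, but your exposures exclude it.

You are inferring natural levels from labelled proteins, and labels can alter how much protein persists. This one tends to remove about half in S. elongatus, which would bias absolute counts downward. To spoil a grouping, though, unequal losses would have to bridge the gap between groups. Roughly twofold changes cannot close a thirtyfold gap, and broad ranking is a job that these fusions do well.

Expect the groups to match, and proceed without correction.

1. Grow and image all strains under the same conditions.
2. Subtract autofluorescence and express each signal per unit exposure time.
3. Rank the strain means and report the two groups.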